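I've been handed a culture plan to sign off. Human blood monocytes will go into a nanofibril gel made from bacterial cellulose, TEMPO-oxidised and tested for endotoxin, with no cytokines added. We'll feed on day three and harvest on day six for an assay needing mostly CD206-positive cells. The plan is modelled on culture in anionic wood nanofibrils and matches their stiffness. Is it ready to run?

The link between this plan and its model is a category word. Whenever a material is meant to instruct cells, I need more than shared membership of a category, because chemically distinct members can draw very unequal responses while looking alike physically.

TEMPO oxidation makes cellulose anionic by introducing carboxylates. On wood fibrils, that group leaves most monocytes CD206-negative. Bacterial fibrils might behave differently, and with the mechanism unresolved I can't calculate their effect. Still, I suspect that we'd fall short of a majority, spend the donor cells on an unsuitable population, and put it down to the bacterial source.

What is known for wood, from small donor groups, is that the particular anion makes a large difference: about 80% positive with phosphate, against 40% with carboxylate and 25% with sulfate.

So I won't sign yet. I'll add a pilot that splits each donor's cells between our gel and 0.5% phosphorylated wood fibrils of matching modulus, with unstimulated and M-CSF/IL-4 controls. The phosphorylated gel must stay nearly undiluted, so it gets 10× PBS at one volume to 19, then concentrated cells at one to 20. Day-six CD206 and viability should tell me whether our gel is adequate. Unless it is, the full run goes into the phosphorylated one.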